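Asking listeners whether a tone goes up or down is meant to measure their sensitivity to pitch movement. Their answers, however, also follow its overall height. A steep fall that starts very high gets called rising, so a tally of "up" responses blends direction with height.

Measuring the halo around a bacterial colony on oil-sprayed agar is meant to gauge surfactant activity. Yet the strain with the most active extract can have a modest halo, probably because its surfactant dissolves poorly and stays put. Whenever two properties feed one reading, an abundance of either can pass for the other.

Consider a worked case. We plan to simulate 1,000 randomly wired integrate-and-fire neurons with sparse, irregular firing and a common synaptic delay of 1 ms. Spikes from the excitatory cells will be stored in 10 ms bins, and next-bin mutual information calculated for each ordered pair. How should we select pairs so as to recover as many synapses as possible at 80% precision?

This reading also has two inputs. It increases when a spike makes the partner's firing more likely, which we want, and when it makes firing less likely, which intrudes as height and mobility do. How much it intrudes is a particular fact about these networks: anticorrelated pairs can make up much of the upper tail, and most have no synapse. A cutoff strict enough to exclude them sacrifices many real connections.

The parallels need another task or assay, whereas we need only the counts already collected. For each pair, tabulate the source's state against the target's state one bin later, writing 1 for firing and 0 for silence. Multiply the score by the sign of n11·n00 − n10·n01, where n counts each combination, and keep positive pairs. Do this before correcting for background coordination, which offers a smaller gain.

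One short delay justifies one lag here. With precise timing and varied delays, true synapses can score negative, so first scan in 1 ms bins and sign at each cross-correlation peak, an untested combination that needs checking. Finally, use the known wiring to set the cutoff at 80% precision.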